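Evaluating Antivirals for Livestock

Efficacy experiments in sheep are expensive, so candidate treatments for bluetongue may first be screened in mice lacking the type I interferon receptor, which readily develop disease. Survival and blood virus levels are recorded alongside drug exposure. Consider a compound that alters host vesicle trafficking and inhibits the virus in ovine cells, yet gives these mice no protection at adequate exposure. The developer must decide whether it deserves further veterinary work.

The defect that makes these mice susceptible can also disable a treatment. Host-directed compounds may rely on interferon even when their recognized action lies elsewhere, so rejection on this screen alone risks discarding a useful drug. The concern is smaller for inhibitors of viral enzymes.

The essential control is a parallel assay in primary macrophages from the screening strain and from wild-type mice. Both receive the same inoculum and either vehicle or nontoxic drug, and both must support measurable replication. Viral RNA and infectious yield are measured. Inhibition is calculated separately for each genotype as log10(vehicle titer / treated titer), and an interaction test compares the two.

Inhibition restricted to wild-type cells renders the screen inconclusive and calls for work in interferon-competent systems, such as primary sheep cells. Inhibition in both lends weight to the negative screen, while inhibition in neither points to an effect specific to certain cells.

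This reasoning is extrapolated from sparse dengue evidence. Any apparent dependence should be verified in background-matched knockouts, and it never offsets demonstrated toxicity.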